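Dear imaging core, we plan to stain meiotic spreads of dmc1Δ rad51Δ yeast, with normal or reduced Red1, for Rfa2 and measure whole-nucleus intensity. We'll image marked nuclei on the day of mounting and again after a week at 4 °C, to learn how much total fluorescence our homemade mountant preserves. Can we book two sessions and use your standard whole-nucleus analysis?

Summing everything inside an outline always makes us ask what the sum will stand for. It misleads when several sources contribute and only one gets the credit. In these strains, Rfa2 marks both resected DNA and large RPA clumps in DAPI-poor regions, which increase as Red1 falls and appear even in non-resecting rad50S cells. A resection study would therefore need separate clump scoring, rad50S controls and a Southern blot.

Your question, though, is how much fluorescence survives storage. Clumps may well be present, but they belong to the same fixed nuclei on both days, and their light is part of what you want to preserve.

Go ahead and book both sessions with identical settings. Use the standard outlines, subtract background as usual, and divide each nucleus's second reading by its first.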